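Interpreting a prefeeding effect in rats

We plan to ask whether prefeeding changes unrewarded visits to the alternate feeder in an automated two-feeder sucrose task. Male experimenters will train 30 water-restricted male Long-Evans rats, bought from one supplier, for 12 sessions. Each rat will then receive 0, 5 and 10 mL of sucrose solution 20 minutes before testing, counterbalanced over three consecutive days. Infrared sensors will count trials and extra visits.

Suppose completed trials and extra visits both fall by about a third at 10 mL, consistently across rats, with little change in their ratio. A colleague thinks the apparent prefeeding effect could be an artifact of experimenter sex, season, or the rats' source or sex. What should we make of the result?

The telling detail is that extra visits fall in proportion to completed trials. The rats do about a third less of the task, but on each trial they are about as likely as before to check the other feeder. That is what reduced motivation would produce. For a water-restricted rat, 10 mL of sucrose solution is a substantial drink, roughly a quarter to a third of normal daily water intake, and it supplies some of the very reward on offer.

Could experimenter sex, season, supplier or the rats' sex produce this? To create a dose effect, a factor would have to differ systematically between a rat's 0 mL and 10 mL sessions. None of these does. Each rat is its own control, with the same sex and origin at every dose. The experimenters are male throughout, and the rats have had 12 sessions to get used to them. Three consecutive days leave no room for seasonal change, counterbalancing spreads day and order effects across doses, and sensors do the counting. Such factors might influence baseline activity or the size of the effect in another population, but they cannot account for this difference within the same animals.

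The prefeeding effect should therefore be taken as real. Report the within-rat changes in trials and extra visits across all three doses, along with extra visits per trial and its confidence interval. The conclusion is that prefeeding with 10 mL reduces overall task engagement by about a third, consistent with satiation for fluid, sucrose or both, with little sign of a selective effect on the tendency to visit the unrewarded feeder.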